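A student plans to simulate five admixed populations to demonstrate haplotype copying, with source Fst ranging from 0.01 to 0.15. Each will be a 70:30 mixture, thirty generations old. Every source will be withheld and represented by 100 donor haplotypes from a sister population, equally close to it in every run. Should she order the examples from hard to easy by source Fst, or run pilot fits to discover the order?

The sources are hidden, so the model must recognise them through relatives. Whenever two things are identified indirectly, a large difference between them helps only if the intermediaries reflect it. Across real populations, donor quality varies, which probably explains why source Fst can be almost unrelated to expected accuracy. Rst, a measure of how unequally the panels are related to the two sources, does modestly better.

For the student's order to be scrambled in that way, some examples would need worse donors than others. Hers all have equally close sister populations and equal panel sizes, and date and proportion are fixed too. Only divergence changes, and as it rises, the panels become more distinct along with their sources. She needs no pilot fits, and should order the examples by increasing Fst.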